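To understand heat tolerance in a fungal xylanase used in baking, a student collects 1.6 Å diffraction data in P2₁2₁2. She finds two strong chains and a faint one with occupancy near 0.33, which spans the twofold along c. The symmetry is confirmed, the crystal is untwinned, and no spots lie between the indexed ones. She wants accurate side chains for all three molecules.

**Why will a lower contour not suffice?**

The faint molecule shares space with its equally faint symmetry mate. Both appear together, so side chains are easily fitted into the wrong molecule's density.

**How can she see one molecule at a time?**

She builds an artificial cell containing one orientation, the other and an empty site. If tripling b permits this without clashes and respects the operators, she reindexes as (h, 3k, l). She triplicates the strong chains by translation and enters the faint one once, all fully occupied. Crucially, she keeps her free-R assignments and extends them to all unmeasured reflections, so REFMAC5 substitutes calculated terms that separate the densities. After each rebuild, she makes the translated copies identical again and refines with NCS restraints.

**Which model should she trust and deposit?**

She deposits the model collapsed into the measured cell, with the faint chain and its solvent at 0.33, after one refinement against the original data. The enlarged map is heavily model-biased and the procedure is little tested, so she relies on rotamers, geometry, final R-free and difference density.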